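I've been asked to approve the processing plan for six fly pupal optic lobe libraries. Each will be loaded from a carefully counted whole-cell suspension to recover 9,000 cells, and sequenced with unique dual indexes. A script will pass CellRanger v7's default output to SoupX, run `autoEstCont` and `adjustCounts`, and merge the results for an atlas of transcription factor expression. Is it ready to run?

Index hopping is the usual objection to pooled sequencing, but the unique dual indexes deal with that.

What holds my attention is that a correction will be fitted to a population whose membership nobody examines. When such a population includes things that contain only background, the average member looks dirtier than the real ones are, and the real ones get overcorrected.

Here the population is the called barcodes. SoupX judges contamination from markers turning up in clusters that shouldn't express them, and a cluster of empty droplets would score close to 100%. That would probably drag the library's estimate upward. We could erase weakly expressed transcription factors and record them as absent.

So I want a pause in the script. CellRanger v7 can accept thousands more barcodes than we loaded for, and those with few UMIs can multiply SoupX's estimate several times over. Only some libraries may be affected, so each gets a comparison of calls against 9,000 and a log UMI histogram. Wherever surplus calls come with a separate low peak, I'll rerun with `--force-cells=10800`. I want that peak smaller but still visible, as evidence that I haven't cut into the good cells, and I'll raise the number if it disappears. Then I'll cut at that library's trough, sparing any low cluster with markers of its own, and recluster. SoupX still gets the whole raw matrix, and `adjustCounts` waits until nearby caps give similar estimates.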